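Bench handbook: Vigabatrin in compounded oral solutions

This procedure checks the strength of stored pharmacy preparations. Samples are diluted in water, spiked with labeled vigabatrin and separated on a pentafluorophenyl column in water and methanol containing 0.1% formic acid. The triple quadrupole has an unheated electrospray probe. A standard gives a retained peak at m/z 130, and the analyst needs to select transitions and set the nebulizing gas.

Unheated sources can divert amines into an adduct at [M+H]⁺ plus 41 when the eluent is rich in acetonitrile, especially at high gas and liquid flows. This separation uses methanol, so ordinary tuning applies.

1. Select m/z 130 as the precursor, because it is protonated vigabatrin.
2. Choose two strong, specific fragments, so that one confirms the other.
3. Adjust nebulizing gas for the highest stable response, since there is no acetonitrile to capture the signal.
4. Calibrate on area ratios to the protonated labeled standard, which corrects for drift.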